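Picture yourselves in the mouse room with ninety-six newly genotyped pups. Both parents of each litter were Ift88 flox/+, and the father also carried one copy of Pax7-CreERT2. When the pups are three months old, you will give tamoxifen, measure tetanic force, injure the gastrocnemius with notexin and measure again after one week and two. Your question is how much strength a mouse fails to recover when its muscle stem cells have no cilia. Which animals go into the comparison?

Most of you would take the dozen or so knockouts and set them against every other Cre-positive mouse. That offers about thirty-six controls, which sounds wonderful. But roughly twenty-four of those are heterozygotes, and one Ift88 copy is not necessarily enough. Their stem cells can have fewer cilia, and their muscles can heal less well. You have put partly affected mice on the normal side of the scale.

Let's do the arithmetic. Multiply the heterozygotes' share of your controls by their share of the knockout defect, and you get the fraction of the effect you lose. Two thirds times, say, one half is one third. Won't the extra mice compensate? Once heterozygotes have more than about thirty percent of the defect, even this tripled control group costs you power.

So use the dozen Cre-positive +/+ littermates, with tamoxifen, and give heterozygotes their own bar on the graph. We have only slim evidence about where that bar will land. Find out by measuring force and the percentage of ciliated stem cells in each mouse.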